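Dark cells in a chemically cleared rice leaf are easily read as cells that never expressed the fluorescent reporter. Yet processing can erase one reporter while preserving another, possibly through inadequate fixation. In general, treatments can remove more than intended, and a tolerant component says little about a sensitive one.

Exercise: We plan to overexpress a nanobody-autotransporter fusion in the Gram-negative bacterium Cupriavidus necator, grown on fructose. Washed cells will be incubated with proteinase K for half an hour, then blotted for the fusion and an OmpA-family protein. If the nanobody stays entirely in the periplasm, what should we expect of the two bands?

Solution: Both may persist, but the fusion could also fade markedly. The digest corresponds to clearing, the anchored control to the tolerant reporter, and periplasmic nanobody to the sensitive one. Should overexpression make the envelope permeable, internal loss would imitate display. Whether this happens in Cupriavidus must be tested.

In E. coli with difficult fusions, expect that OmpA may stay near 90% while soluble periplasmic SurA falls by almost half. An undisplayed fusion can fall equally far. Therefore include a soluble periplasmic marker from the same cells, and divide each digested signal by its mock. An internal fusion should roughly track that marker. Infer exposure only from clearly greater loss, confirmed by staining unpermeabilised cells.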